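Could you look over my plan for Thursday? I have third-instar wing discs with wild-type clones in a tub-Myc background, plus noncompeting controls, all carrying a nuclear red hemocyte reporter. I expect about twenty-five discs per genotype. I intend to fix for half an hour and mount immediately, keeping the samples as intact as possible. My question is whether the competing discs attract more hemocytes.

Spend Thursday on a wash series, because immediate mounting preserves an erratic crowd of passengers that can bury recruitment. After fixing, mount both genotypes following zero through five 10-minute washes in PBS with 0.1% Tween-20, turning gently. Include a proven recruiting genotype. Pick the point, probably three or four washes, where controls are uniformly sparse and recruiting discs stay occupied. Controls should shed more, and that difference is your readout. Avoid hard shaking, which clears both. Not every lab sees this window, so verify yours, then use identical washes on new larvae.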